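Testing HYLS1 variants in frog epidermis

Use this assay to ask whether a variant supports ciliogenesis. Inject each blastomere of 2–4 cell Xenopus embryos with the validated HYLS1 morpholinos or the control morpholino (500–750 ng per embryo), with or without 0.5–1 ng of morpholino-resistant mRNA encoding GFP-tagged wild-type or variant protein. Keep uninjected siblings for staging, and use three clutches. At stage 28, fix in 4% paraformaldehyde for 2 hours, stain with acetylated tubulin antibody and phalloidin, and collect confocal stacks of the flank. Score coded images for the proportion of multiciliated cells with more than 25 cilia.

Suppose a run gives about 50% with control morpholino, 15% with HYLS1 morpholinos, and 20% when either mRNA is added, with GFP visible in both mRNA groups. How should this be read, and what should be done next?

I'll start with the comparison that makes a variant interpretable. Knockdown costs 35 percentage points, and wild-type mRNA recovers only five. With the positive control barely working, a functional variant and a dead one could both give 20%.

Following the morpholino in, I notice that 500–750 ng per embryo is at least ten times the usual few tens of nanograms. Unless that is a unit error, there is plenty left after occupying HYLS1 transcripts to bind other RNAs and stress the cells. Earlier validation only helps at a comparable dose, and the control morpholino cannot reveal sequence-specific off-target effects. Toxicity would need to explain much of the drop to defeat rescue, which is quite plausible here. Even the control's 50% looks low, since mature multiciliated cells normally carry well over 100 cilia.

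Next I follow the mRNA. It is distributed unevenly among daughter cells, decays, and yields protein that must reach basal bodies while they form and dock. Visible GFP shows translation somewhere, but it could be cleaved, aggregated, attached to a protein it disables, or mostly in cells that aren't scored. Too little or too much functional HYLS1 could both prevent rescue.

Finally, the cilia become a count. Fixation damage or crowded tufts could lower it, and partial recovery below 25 cilia goes unrecorded. But the same readout separates 50% from 15%, so it is unlikely to conceal a full rescue.

I'd read this as a failed rescue that says nothing about the variant and leaves the knockdown's specificity unconfirmed. I'd check the dose calculation, score the uninjected siblings, and titrate the morpholinos down to roughly 10–40 ng. Then I'd titrate tagged and untagged wild-type mRNA with a lineage tracer, including mRNA-only embryos and checking basal body localisation. The variant should be retested only once wild type restores ciliation well towards control levels.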